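A millilitre of bacteria sits on ice while an ultrasonic probe breaks it open to make a protein-producing extract. At twice the optimal energy, the extract becomes less productive, possibly through released nucleic acids and debris. The general pattern is that useful output peaks before the input does.

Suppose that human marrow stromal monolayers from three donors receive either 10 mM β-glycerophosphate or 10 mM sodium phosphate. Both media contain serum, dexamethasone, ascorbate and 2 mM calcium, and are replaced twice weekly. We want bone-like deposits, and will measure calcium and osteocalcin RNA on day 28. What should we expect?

Both arms sit at a high setting, where unwanted processes often overtake the desired one. Match the parts:

- Ultrasound energy corresponds to phosphate dose.
- Broken cells correspond to total deposit.
- Active extract corresponds to bone-like mineral.

Expect calcium to overstate success in either arm. The details come from this system alone. At 10 mM, sodium phosphate can lower osteocalcin and bring the calcium-to-phosphate ratio down to about 1. With β-glycerophosphate, exposure depends on donor, culture age and feeding, so marker differences may reflect phosphate. An overtreated extract can be partly rescued by warming and spinning, but here the correction belongs in the medium.

Add an arm with 3 mM sodium phosphate at pH 7.4 and no β-glycerophosphate, plus induced RNA controls without added phosphate. Since findings are mixed across laboratories, test the prediction. Wash without phosphate buffers, extract in acid, and measure calcium and phosphate colorimetrically. The 3 mM arm should approach bone's molar ratio of 1.63, while much lower values indicate probable precipitation.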